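Dear colleague,

A poor yield on linking a reactive sugar to an alcohol through phosphate is easily blamed on weak activation. But the solvent, pyridine, can attack the activated sugar and divert it into a salt, helped by being present in such quantity.

Faint antibody staining of plant cell walls is just as easily read as a scarce target. Yet a salty wash that suits one antibody family can spoil labelling by another, probably by loosening its grip. In each case the medium works against the experiment. Now consider your proposal.

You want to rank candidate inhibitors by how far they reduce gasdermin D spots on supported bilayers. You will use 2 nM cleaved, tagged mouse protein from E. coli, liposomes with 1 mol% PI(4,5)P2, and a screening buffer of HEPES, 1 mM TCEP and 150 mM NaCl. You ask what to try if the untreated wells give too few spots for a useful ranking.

Start with what every well contains in bulk, because sheer numbers can turn a mild reactivity into a dominant one. Your TCEP corresponds to the pyridine and the salt, though its chemistry differs. It could leave the untreated wells already inhibited, so that good compounds seem to do little.

At nanomolar gasdermin D, 1 mM TCEP can prevent much of the stable membrane association, as can DTT or 2-mercaptoethanol. The microscopist can simply lower the salt, but no safe lower dose is established for you. Adding protein would change the oligomer sizes.

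Please take the reductant out, including carryover from the caspase and protein stocks. Experience differs among labs, so keep some wells at 1 mM and see whether density falls. Leave size analysis until those counts are in. And before guarding the cysteines, find out by hydroxylamine capture whether they are already S-acylated, which can happen even in E. coli.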